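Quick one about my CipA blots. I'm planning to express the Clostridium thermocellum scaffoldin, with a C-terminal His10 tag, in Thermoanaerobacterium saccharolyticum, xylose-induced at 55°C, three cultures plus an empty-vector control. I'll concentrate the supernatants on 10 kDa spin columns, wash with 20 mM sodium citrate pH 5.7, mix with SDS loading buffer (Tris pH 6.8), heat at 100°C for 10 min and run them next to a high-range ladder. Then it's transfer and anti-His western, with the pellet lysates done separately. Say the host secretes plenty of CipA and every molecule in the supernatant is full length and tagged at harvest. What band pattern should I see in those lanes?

Intact CipA is about 200 kDa, so the simple expectation is one band at or somewhat above that position. However, it must first survive sample preparation. Proteolysis during concentration is possible, but should be minor with prompt, cold handling.

The larger risk is chemical. CipA has nine similar cohesin domains, with recurring Asp-Pro bonds that cleave in hot, mildly acidic solution. The sample starts in citrate at pH 5.7, and Tris at pH 6.8 buffers poorly and becomes more acidic on heating, so the mixture will probably sit at roughly pH 5–6 while boiling. With so many susceptible sites, even a few percent cleavage at each over ten minutes would fragment an appreciable share of the molecules. Anti-His will detect every fragment retaining the C-terminus, and smaller ones transfer more efficiently.

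The likeliest pattern is therefore a full-length band with a ladder of smaller bands beneath it, spaced roughly one cohesin plus linker apart (15–20 kDa), in all three cultures and absent from the empty-vector control. That ladder would arise in the tube and would not demonstrate host proteolysis or truncation. Exchanging into buffer near pH 8 and heating at 70°C for 5–10 minutes, alongside a boiled citrate aliquot, should shift most of the signal into the top band.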